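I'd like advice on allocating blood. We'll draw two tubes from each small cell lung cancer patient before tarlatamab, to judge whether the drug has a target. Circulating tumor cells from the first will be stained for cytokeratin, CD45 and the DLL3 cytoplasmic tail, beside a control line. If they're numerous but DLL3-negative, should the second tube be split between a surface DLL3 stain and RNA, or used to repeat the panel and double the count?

Ask what a repeat could see that the first run couldn't. Both would depend on the same small identifying feature, and anything that has lost it stays invisible however often you look. Food microbiologists face this when tracing Listeria: nearly identical members of a clone can lack the gene used to screen for it, even though the reference isolate tests positive.

Your control line is that reference isolate, and the tail is the marker. Because tarlatamab attaches to DLL3 outside the cell, doubling the count might only make you more confident in a false negative. Splicing changes in the tail probably can hide DLL3 in a tumor that goes on to respond, though nobody knows how often.

So split the tube. Stain the extracellular domain on unpermeabilized cells, and amplify and sequence the tail region from the RNA, with your positive line alongside. A hidden target should give surface staining and altered splicing, while true low expression should give neither stain and little transcript. This scheme hasn't been clinically validated. Until both results arrive, write "cytoplasmic epitope not detected" and state that drug binding is undetermined.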